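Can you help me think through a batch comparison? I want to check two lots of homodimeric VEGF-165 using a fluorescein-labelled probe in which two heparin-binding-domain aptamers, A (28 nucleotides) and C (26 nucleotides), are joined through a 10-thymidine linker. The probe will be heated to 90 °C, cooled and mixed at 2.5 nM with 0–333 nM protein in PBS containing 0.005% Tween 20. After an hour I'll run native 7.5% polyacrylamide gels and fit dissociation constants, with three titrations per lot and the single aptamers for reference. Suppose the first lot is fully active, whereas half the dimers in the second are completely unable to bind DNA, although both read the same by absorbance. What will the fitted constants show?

If I imagine this comparison giving a wrong answer despite clean gels, the first step I would revisit is the protein concentration. Absorbance counts inactive dimers along with active ones, and the single-aptamer references share that error. Here, though, that is the very difference being tested. Each nominal concentration of the second lot supplies half as much binding protein, and completely inactive dimers do not compete for probe. Its whole curve should simply move twofold to the right.

Could probe depletion hide that shift? If binding is very tight, 2.5 nM probe makes the midpoint reflect stoichiometry more than affinity. Even then, twice as much of the second lot is needed to reach any given occupancy. Depletion affects the fitted numbers, but it cannot remove the displacement. For simple one-to-one binding, the midpoints would be about Kd + 1.25 nM and 2Kd + 2.5 nM, so a quadratic fit assuming full activity could give somewhat more than a twofold ratio if Kd is near or below the probe concentration.

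I also wonder whether ten thymidines let both aptamers reach their sites on one dimer. If they do not, the linked probe will gain less over the single aptamers. However, the active molecules are the same in both lots, so that limitation applies equally and leaves the comparison intact.

I expect the second lot to give an apparent dissociation constant about twice that of the first, for the linked probe and for each single aptamer that binds measurably. A value of 10 nM, for example, would become roughly 20 nM. Both lots should reach the same plateau, provided the highest concentrations saturate the probe. The active dimers have unchanged affinity, and you could confirm the halved active fraction by a stoichiometric titration with probe well above Kd.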